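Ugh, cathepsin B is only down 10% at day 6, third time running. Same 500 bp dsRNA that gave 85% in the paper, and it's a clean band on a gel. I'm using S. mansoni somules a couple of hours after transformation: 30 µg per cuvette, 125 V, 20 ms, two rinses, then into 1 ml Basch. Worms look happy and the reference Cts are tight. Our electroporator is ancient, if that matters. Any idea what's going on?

My best bet is the two rinses. In somules this young, the pulse alone does little for gut genes. Most uptake probably happens in culture, as they swallow the dsRNA, so you're washing it away too early. Tip the whole cuvette into your 1 ml Basch (about 30 µg/ml) and leave it until day 6, replacing the dsRNA with any medium change.

What the pulse contributes varies between labs, so run rinsed, unrinsed and soak-only wells, each with an irrelevant dsRNA control. If the rinsed ones alone fail, you have your answer.

If all fail, check that your qPCR amplicon lies outside the dsRNA, since carryover can mask knockdown, then try week-old somules.

The electroporator's age matters less than its waveform: those settings assume a square wave and a 4 mm cuvette. Soaking works well for cathepsin B, so you may not need it anyway.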